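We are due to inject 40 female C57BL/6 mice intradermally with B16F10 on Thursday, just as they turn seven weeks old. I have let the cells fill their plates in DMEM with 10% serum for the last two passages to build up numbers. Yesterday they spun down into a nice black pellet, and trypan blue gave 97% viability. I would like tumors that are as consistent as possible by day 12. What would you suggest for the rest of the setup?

Postpone Thursday's injections and thaw a fresh vial. A black pellet after two confluent passages warns of overgrown cells that tend to produce undersized tumors or fail to take. Trypan blue is blind to that loss, and your mice can wait until they are nine weeks old.

Put your main effort into density. Split the thaw at 50–60% confluence and carry it through three to five passages, always short of 80%, or about 6 × 10^6 cells per 10 cm plate. Check daily and build numbers by adding plates. You are aiming for gray-to-white pellets at every spin, and another black one means starting over. Only one lab's experience underlies this color rule, so photograph your pellets and compare them with your tumor measurements.

On injection day, require 95% viability or better, and use the chilled cells within an hour. Skip mice whose shaved skin is gray or black. Give 2 × 10^5 viable cells, confirming that the bleb moves with the skin.

By day 4, over 90% should have tumors exceeding 2 mm. Decide now to exclude smaller ones before allocation, and still expect roughly 5–15 mm on day 12.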